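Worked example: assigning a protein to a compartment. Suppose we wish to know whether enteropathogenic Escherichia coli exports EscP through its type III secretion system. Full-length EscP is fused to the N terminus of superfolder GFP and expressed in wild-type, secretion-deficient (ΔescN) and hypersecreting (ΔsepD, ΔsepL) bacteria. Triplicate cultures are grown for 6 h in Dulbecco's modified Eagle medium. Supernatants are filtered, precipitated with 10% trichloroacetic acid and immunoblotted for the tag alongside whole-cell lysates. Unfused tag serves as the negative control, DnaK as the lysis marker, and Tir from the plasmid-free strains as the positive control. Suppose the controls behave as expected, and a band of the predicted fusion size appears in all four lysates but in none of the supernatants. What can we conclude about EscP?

Start with what the controls establish. Tir shows that the secretion system works in the plasmid-free strains and that secreted protein can be recovered. DnaK rules out appreciable lysis, and the unfused tag shows that GFP does not leave on its own. The lysate bands show that the fusion is made. None of these shows that a protein carrying this tag can be exported.

Could the tag itself keep EscP inside? The type III channel is only about 2 nm wide, so substrates must unfold to pass through it, and the apparatus is poor at unfolding very stable domains. Superfolder GFP is an exceptionally stable barrel, roughly 3 by 4 nm, that folds rapidly in the cytoplasm. A genuine substrate attached to it is likely to be rejected or to stall in the channel. The hypersecreting mutants do not help, because they alter substrate selection while using the same channel. We would therefore expect empty supernatants whether or not native EscP is secreted.

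To separate these possibilities, repeat the experiment with a small epitope such as HA, or detect untagged EscP with an antibody. Include a known substrate carrying the same tag. EscP in the supernatant of secretion-competent strains, absent from ΔescN and unaccompanied by DnaK, would demonstrate type III export.

For now, we can conclude only that the GFP fusion is not detectably secreted. Whether EscP itself is exported remains open.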